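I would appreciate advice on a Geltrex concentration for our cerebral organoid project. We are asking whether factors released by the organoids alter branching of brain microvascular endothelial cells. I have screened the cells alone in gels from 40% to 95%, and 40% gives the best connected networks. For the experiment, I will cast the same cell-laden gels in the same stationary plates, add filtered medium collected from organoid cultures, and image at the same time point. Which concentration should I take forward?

Normally you would take the plate screen's winner. That misleads when the gel is a floating droplet around an organoid: cells can form networks on the tissue as dense gel degrades, and soft droplets break under shaking, which favors starting at 80%.

Your organoids, however, contribute only filtered medium. There is no tissue surface for the cells to reach, and the gel stays supported and still. Your screen therefore measured the very conditions you will use. Go ahead with 40%, and compare branching against matched medium that has not been exposed to organoids.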